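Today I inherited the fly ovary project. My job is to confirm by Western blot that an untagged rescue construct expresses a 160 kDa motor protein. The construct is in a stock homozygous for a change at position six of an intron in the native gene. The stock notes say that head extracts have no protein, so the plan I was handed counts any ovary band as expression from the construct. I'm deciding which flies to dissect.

Blank lanes like that one come about when a tissue splices too little usable message for the antibody to detect its product. The exons are all still there, and position six is outside the nearly invariant donor pair. Ovaries might use the weakened site better than heads do. I should therefore expect some native protein, which I could easily mistake for rescue expression.

So I need ovaries from the mutant without the construct, from wild type and from a validated deletion, all on the membrane with my rescue sample. A band in the plain mutant and wild type that vanishes in the deletion means the allele leaks. If the deletion has it too, I'll suspect the antibody. I'll normalize to loading and divide mutant by wild type to estimate the leak.

Size probably won't help me. Skipping 25 codons would remove under 3 kDa and might leave the epitope intact.

If the plain mutant is blank, the original plan stands. Otherwise I'll cross the construct into the deletion background.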